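A cytometrist would naturally assume that macrophages with more surface CD36, a fat transporter, absorb more fatty acid. Among mouse abdominal macrophages stained on ice, the duller subset actually absorbs more, possibly by bringing internal transporter to the surface when warm.

A cell biologist might similarly rank mitochondrial injury by the cytochrome c spilled into the cytosol. In amyloid-treated microglia that ranking can be backwards, probably because some lines shed the protein in vesicles. Both observers inspect just one side of a boundary that their marker may cross.

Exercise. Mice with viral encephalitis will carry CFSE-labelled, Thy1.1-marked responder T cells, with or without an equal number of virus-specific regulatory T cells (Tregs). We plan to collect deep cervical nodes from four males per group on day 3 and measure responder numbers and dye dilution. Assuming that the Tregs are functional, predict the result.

Solution. Only one compartment is observed, so a difference in location can pass for a difference in activity. The node matches the cell surface or cytosol, while spleen and brain match the unseen interior or vesicles. The comparison cannot supply the direction, which is particular to this system: divided responders leave control nodes, but Tregs appear to keep them there. Expect that Treg nodes may contain more responders, with greater dilution, wrongly implying failed suppression.

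To separate retention from restrained division, look on both sides of the boundary. Take draining node, spleen and brain on days 3, 4 and 5, using four mice per group daily, and obtain absolute counts and dye profiles. An early node excess with deficits elsewhere suggests retention. Reduced dilution later, with lower counts across sites and unchanged apoptosis, supports suppression.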